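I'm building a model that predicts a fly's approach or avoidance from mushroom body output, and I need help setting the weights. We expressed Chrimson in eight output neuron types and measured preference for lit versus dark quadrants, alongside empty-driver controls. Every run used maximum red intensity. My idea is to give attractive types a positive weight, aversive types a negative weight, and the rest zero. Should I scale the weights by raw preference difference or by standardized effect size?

Secure the signs before choosing a scale. The same neuron type can attract flies at one intensity and repel them at another, and a type that looks neutral at maximum may act in dim light. Either scaling would build those errors into your predictions.

1. Retest all eight types, including the apparent zeros, at 1, 5, 20 and 100 percent. Hold pulse timing constant and measure irradiance at the arena floor.
2. Run empty-driver flies at every intensity, because their own light preference can flip too.
3. Calculate mean Chrimson preference minus mean control preference at each intensity, with multiplicity-adjusted confidence intervals, and test the genotype-by-dose interaction.
4. Inspect walking speed, since flies stalled in a lit quadrant can look attracted. Replicate effective doses with new flies.

Assign a fixed sign only where the effects agree in direction. Elsewhere, let the weight depend on stimulation, or check whether your predictions survive both signs. Evidence for reversals covers very few cell types, so your labels may hold. The series will tell you which do.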